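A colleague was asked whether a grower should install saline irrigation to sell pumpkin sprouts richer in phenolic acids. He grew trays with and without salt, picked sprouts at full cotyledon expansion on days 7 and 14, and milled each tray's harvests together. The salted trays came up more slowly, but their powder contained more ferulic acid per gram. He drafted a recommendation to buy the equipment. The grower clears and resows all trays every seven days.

The powder includes second-week sprouts that this grower will never sell, and salt probably increased their share. Late sprouts can differ from early ones more than salt treatments do, and can respond differently, so the saleable crop may gain nothing.

Hold the purchase and repeat the work, weighing and assaying each harvest separately. Fit salt, cohort and their interaction, with tray as a random effect. Base the advice on the day-7 cohort's concentration and yield. The evidence behind this concern is slim and comes from melon, and the repeat will check it in pumpkin.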